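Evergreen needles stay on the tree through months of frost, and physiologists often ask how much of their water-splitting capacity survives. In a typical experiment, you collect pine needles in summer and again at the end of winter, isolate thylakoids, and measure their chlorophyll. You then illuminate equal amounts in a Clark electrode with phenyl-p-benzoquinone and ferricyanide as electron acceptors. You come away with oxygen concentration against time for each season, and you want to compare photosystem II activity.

An oxygen trace records production minus consumption, and illuminated pine thylakoids do both. Their uptake needs oxygen, continues despite your acceptors, and strengthens with cold acclimation. In air-saturated buffer it can cut the summer rise short and send the early-spring trace downward, exaggerating the seasonal loss. A dark baseline cannot correct for something that light switches on.

So we starve the uptake of oxygen. Bubble nitrogen through the buffer and acceptors in the closed chamber until the signal reads zero. Add the thylakoids in darkness and, because they bring oxygen with them, keep bubbling for about ten seconds until it reads zero again. Remember both purges. Stop the gas, seal without bubbles, and promptly illuminate for a minute, treating every sample alike.

Take the early linear slope, since newly made oxygen can restart uptake, and correct it for drift. Report that rate and the one-minute yield per unit chlorophyll as net values. The evidence comes from a few Scots pine replicates, so run matched aliquots in air too. Lower traces there reveal the interference.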